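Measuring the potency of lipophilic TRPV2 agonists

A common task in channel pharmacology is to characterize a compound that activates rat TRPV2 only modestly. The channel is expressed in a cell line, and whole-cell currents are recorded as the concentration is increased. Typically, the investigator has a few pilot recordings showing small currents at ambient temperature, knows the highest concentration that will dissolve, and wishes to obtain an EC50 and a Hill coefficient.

A usable curve requires responses that are both large enough to measure and fast enough to finish. One episode of heat activation meets the first requirement by sensitizing the channel. Back at ambient temperature, however, the enlarged current may rise for minutes without settling, so timed applications distort the curve. Moderate warming without priming leaves the current small. The remedy is to combine a single heat activation with recording at a constant, subthreshold 42 °C.

Prepare calcium-free solutions with 5 mM EGTA in the bath and 10 mM in the pipette. Establish the whole-cell configuration at 25 °C and clamp at −70 mV. With no agonist present, raise the temperature once to about 60 °C at 5 °C/s. A sharp inward current near 55 °C confirms activation. Exposure to 2-APB should not be presumed equivalent.

Next, maintain the perfusate at 42 °C. From a holding potential of 0 mV, deliver one ramp per second from −100 to +100 mV at 0.4 V/s. Obtain a steady baseline, then increase the concentration only after each response reaches a plateau. If solubility ends at 100 µM, begin with 10, 30, 60 and 100 µM and fill in the steepest region. Replace the coverslip after every cell, because heating affects the surrounding cells. Identically heated vehicle and untransfected controls reveal drift and leak.

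For each voltage extreme, subtract the primed warm baseline and fit I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. The EC50 is an apparent value for these conditions, and it remains unresolved if the curve is still steep at the solubility limit.

The procedure rests on limited evidence, so inspect the time course for every new compound. Mutants need their heat threshold and standing current checked, and transfer to the poorly heat-responsive human channel cannot be assumed.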